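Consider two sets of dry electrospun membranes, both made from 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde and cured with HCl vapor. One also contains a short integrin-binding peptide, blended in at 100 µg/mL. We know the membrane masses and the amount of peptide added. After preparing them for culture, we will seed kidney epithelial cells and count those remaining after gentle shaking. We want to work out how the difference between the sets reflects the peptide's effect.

Extra attachment depends on available peptide, which equals the amount loaded, L, times the fraction retained, r. Curing does not anchor peptide, so soaking first in water or medium drives r toward zero. The difference then vanishes even if L increases.

We must therefore protect r before washing. Immerse both dry sets directly in corrosive 1 M NaOH for 12 hours at room temperature, then wash with medium until its normal pH holds. This step is empirical, with no known mechanism, so check r using fluorescent peptide and pH-matched standards.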